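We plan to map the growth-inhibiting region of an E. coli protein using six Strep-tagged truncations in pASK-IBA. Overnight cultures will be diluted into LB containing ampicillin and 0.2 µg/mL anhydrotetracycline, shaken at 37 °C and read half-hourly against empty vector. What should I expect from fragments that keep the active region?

Your map will rest on one reference, which itself receives a treatment. If that treatment pushes the same way as your fragments, the difference shrinks. One conditional Atf4 mouse line shows the extreme: DNA inserted to allow later deletion already disables the gene, so deleting it seems to do nothing.

Your reference is the induced empty vector. If it grows badly, active fragments may look no worse, and you would discard the very region you want.

Anhydrotetracycline given at inoculation can indeed slow empty-vector cells, for unknown reasons, while sparing plasmid-free ones. Grow without it to OD600 0.5, then split each culture between 0.2 µg/mL inducer and solvent. Confirm that the two empty-vector curves overlap. Strongly inhibitory fragments should then fall clearly behind them.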